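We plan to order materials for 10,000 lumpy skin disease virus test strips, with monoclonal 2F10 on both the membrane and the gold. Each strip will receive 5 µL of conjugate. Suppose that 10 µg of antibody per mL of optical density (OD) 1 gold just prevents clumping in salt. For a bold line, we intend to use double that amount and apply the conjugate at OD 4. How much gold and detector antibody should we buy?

For N strips, each receiving v mL at optical density D, you need G = N × v × D mL of OD 1 gold. At loading L, you need G × L µg of detector. Your recipe therefore takes 200 mL and 4 mg.

But D and L must come from line intensity, which counts only the gold that gets captured. With 2F10 on both sides, intensity falls between OD 0.5 and 2, and falls with heavier loading. OD 0.5 at minimum loading would take just 25 mL and 0.25 mg.

Same-antibody results vary between laboratories, so measure both inputs. Cross loadings of 5, 10, 15 and 20 µg with OD 0.5, 1, 2, 4 and 8, always at 5 µL, on blanks and weak positives.

Changing the capture antibody gains more. Expect 2C6, which binds another epitope, to give about triple the best 2F10-only signal. Its recipe uses 2F10 on 32 nm gold with L = 20 and D = 3, requiring 150 mL and 3 mg before losses. Titrate that pair too, adopt it if its blanks are clean, and calculate the order from the winning settings.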